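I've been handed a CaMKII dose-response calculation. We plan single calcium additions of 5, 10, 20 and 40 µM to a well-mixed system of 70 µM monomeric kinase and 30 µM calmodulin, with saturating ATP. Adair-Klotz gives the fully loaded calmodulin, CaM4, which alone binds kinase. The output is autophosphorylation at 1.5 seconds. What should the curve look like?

It will rise, but can I trust its height? We're using an end-state relation for the opening moments of a reaction, with binding sites outnumbering ligand. In that position, ligand can be stranded on partly filled molecules, and the complete form may fall well short of its calculated abundance.

Even my top dose covers just a third of the 120 µM of sites. The C-lobe loads slowly and the N-lobe lets go quickly, so they probably aren't often full together. I'd expect the curve to sit too high, making weak stimuli seem effective.

Might the CaM4-only rule compensate? It does discard the main route, in which calmodulin attaches to kinase and then completes loading. But that lowers output only severalfold. The net result of the equilibrium shortcut can still be a hundred to a few hundred times the autophosphorylation from lobe-resolved kinetics. That's model against model, and it varies with conditions, so I can't just divide the curve by a constant.

I'll integrate the nine loading states, free and kinase-bound, with calcium conserved at every dose. If the sweep is too slow, I can keep the kinetics and load each lobe's two ions together, accepting that this four-state version runs roughly 10 to 60% high. Before drawing the curve, I'll plot free calcium and each state, and confirm that total CaM4 never exceeds a quarter of the addition.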